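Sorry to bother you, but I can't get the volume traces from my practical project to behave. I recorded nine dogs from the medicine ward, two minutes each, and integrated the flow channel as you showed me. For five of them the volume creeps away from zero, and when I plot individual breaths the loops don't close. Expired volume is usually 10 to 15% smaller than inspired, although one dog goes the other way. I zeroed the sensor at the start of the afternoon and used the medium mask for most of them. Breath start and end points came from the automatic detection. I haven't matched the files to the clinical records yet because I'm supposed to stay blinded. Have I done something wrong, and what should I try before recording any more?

You probably haven't done anything serious, as this drift is very common. My best bet is mask leak, since one size won't seal on every dog, followed by zero drift. Try these checks, none of which needs unblinding.

1. Check the seal. If the mismatch changes abruptly or is worse in dogs that fitted the mask poorly, suspect a leak. Choose the smallest comfortable mask with a snug rubber diaphragm, and include the lip corners.
2. Record thirty seconds with no airflow and integrate it. A steady slope means a zero offset, which can run either way. Warm the sensor up for about twenty minutes and zero before every dog.
3. Pump a calibration syringe in and out ten times. If volumes disagree by more than about 3% after zeroing, check for condensation and loose tubing, then recalibrate.
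4. Overlay the breath markers on the flow-time trace and correct misplaced ones. End each expiration at the next sustained inspiration, since software can cut off a long, low-flow tail, which can occur with severe bronchial collapse. Misplaced markers can leave loops open, but won't explain continuous drift.

Keep your raw files. Where there's a stretch with the mask off, subtract its mean flow and integrate again. Leaky recordings should still give rate and timing, but flag their volumes, because forcing loops closed only hides the problem.

Then try one calm dog, aiming for volumes within about 5 to 10%. If it still misbehaves, bring me that trace and the syringe recording.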